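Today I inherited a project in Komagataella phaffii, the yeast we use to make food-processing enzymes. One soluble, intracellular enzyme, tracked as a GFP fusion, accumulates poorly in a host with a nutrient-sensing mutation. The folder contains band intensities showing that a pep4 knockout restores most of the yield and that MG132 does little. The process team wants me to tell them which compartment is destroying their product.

A quick answer of "the vacuole" would mistake a requirement for Pep4 for a location. The knockout could disturb amino acid recycling and TORC1 signaling, switching off a degradation signal on an enzyme that never leaves the cytoplasm. That explanation is untested, and I don't know how often rescue is indirect, especially in this species. I need to look for delivery myself.

1. I will begin with the most informative measurement, the location of the recovered enzyme. I will stain the parent, the sensing mutant, the pep4 knockout and the double mutant with CMAC, then measure GFP inside and outside the vacuole. A true substrate should build up inside when the proteases are gone.

2. I also need evidence from the mutant that still has Pep4. GFP resists digestion, so I should see a green lumen and a fragment near 27 kDa. I will calculate free GFP / (free GFP + full-length fusion), expecting a rise in the mutant and a fall in the double mutant. A tagged transporter undergoing endocytosis will show that I can detect delivery.

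3. I will split each extract, treat half with phosphatase and compare migration. If the knockout reduces phosphorylation, I should suspect that it acts before the degradation step.

4. I will plot individual cells from several independent cultures, because the restored yield could come from a bright subpopulation.

5. I will confirm that MG132 stabilizes a known proteasome substrate in this host, then follow the double mutant through a cycloheximide chase. If the enzyme still decays, I will block both pathways together. Cycloheximide activates TORC1, so I need untreated levels as well.

I will name the vacuole if I find both luminal buildup and Pep4-dependent GFP release. If the recovered enzyme is cytoplasmic, I will leave the site open. For now, I can tell the team that the loss requires Pep4, either through vacuolar degradation or through an indirect effect on stability.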